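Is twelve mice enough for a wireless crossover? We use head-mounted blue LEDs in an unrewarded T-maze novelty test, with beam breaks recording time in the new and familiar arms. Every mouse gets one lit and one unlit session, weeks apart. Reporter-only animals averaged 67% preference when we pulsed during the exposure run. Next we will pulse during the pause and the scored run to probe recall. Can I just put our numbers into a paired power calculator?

Mice with no opsin can lose their novelty preference when light continues through the pause and scored run, despite behaving normally after exposure-run light. Your 67% belongs to the old timing, so plan on 50–55% for now.

Pairing won't rescue this, because a drop from unlit to lit could come from the flashes alone. Going wireless doesn't necessarily hide the glow, either. Visual distraction is the suspected cause, though evidence is scant and your hardware may behave differently.

Cover the LEDs, familiarise the mice with flashing away from the maze, and pilot device-wearing controls unlit and under both timings. Go ahead only if they clearly beat 50% under the new one.

Then set D = f × (that mean − 50), with f the share of preference you expect to eliminate. Compare lit-minus-unlit changes between opsin and reporter groups, using roughly 16 × SD²/D² mice each, where SD describes those changes. That gives 80% power at two-sided 5%. If both groups end up at chance when lit, the assay has failed to test recall.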